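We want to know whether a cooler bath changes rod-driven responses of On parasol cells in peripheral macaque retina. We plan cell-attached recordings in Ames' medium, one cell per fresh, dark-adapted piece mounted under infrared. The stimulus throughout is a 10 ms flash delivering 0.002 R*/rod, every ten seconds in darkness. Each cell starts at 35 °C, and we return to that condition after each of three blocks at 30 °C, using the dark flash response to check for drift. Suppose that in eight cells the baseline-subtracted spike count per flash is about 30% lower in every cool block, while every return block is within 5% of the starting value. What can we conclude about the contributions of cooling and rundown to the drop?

Each cool block comes later than the starting measurement, so the tissue is both colder and older. The warm returns separate those two influences. Rundown should persist or deepen after rewarming, yet the response recovers to within 5% three times, including after the last cool block. Progressive deterioration cannot readily produce that pattern.

We should still ask whether the returns could conceal a loss of sensitivity. A saturating flash might do so, because a weakened retina could still give a maximal response. But 0.002 R*/rod activates only about one rod in five hundred, a range in which an On parasol response should vary with signal strength. You also use the same flash throughout, so the drift check probes the very pathway you are studying.

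Could the flashes themselves adapt the retina? Each rod averages one isomerization every 5,000 seconds from the stimulus, well below its spontaneous rate, so cumulative adaptation and bleaching should be negligible. Fresh pieces mounted under infrared avoid carryover between cells, and cell-attached recording avoids washing out their contents.

Now consider what accompanies cooling. Spontaneous firing may change, but subtracting each block's own baseline handles the additive effect. Gas solubility and pH shift slightly, but those are part of cooling this bath, and would matter chiefly if you claimed a particular molecular mechanism. Spikes broaden, although large parasol spikes should remain easy to detect. The response also slows, so a tight counting window could miss late spikes and exaggerate the reduction. That bears on the size of the effect, but it could not turn rundown into a reversible change.

I would conclude that cooling the bath from 35 to 30 °C reversibly reduces the spike response to this flash by about 30%, with rundown contributing at most about 5% of the starting response and probably less. Just confirm in the existing traces that your window covers the whole cool response. With repeated recovery in eight separate pieces, I am confident in that attribution, though it does not locate the effect within the rod pathway.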